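A spare peak of electron density beside a phosphorus atom can look like a reaction intermediate caught in an enzyme crystal. Yet it may belong to ordinary product, still in its just-reacted pose. If the model holds that product in the relaxed pose of a soaked crystal, something else must explain the peak. In general, a wrong constraint reappears as a finding elsewhere.

Consider a case from soil science.

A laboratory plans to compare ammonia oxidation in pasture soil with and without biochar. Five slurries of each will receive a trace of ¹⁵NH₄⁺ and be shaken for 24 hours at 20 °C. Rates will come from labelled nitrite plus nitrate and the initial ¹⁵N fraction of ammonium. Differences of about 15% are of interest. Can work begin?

Here too, a reference taken in one state is imposed on another, leaving the unknown to take up any mismatch. The initial fraction corresponds to the relaxed pose, and a biochar effect to the supposed intermediate. Decomposition supplies unlabelled ammonium, so that:

Apparent rate ≈ true rate × (mean fraction / initial fraction).

If the fraction averaged 80% of its starting value in controls and 68% with biochar, identical true rates would appear to differ by 15%. In lake water, decreases of this size can disappear on independent checking, probably for this reason. In these slurries it remains a suspicion.

The plan therefore needs an addition, because neither close replicates nor linear accumulation would make such a difference real. Measure ammonium's ¹⁵N fraction at about four times, including zero, and divide each rate by its own time-averaged fraction. Failing that, estimate oxidation from label dilution in parallel ¹⁵NO₂⁻ slurries, first confirming that ¹⁵N lost from nitrite appears in nitrate.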